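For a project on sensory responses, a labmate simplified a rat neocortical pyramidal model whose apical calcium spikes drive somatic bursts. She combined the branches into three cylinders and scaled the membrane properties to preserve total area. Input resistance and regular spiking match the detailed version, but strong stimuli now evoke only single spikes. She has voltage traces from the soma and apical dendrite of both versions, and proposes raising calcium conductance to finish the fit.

Examine dendritic length first. Combining branches draws the calcium spike zone toward the soma, and with a short trunk those spikes can fail even with extra calcium conductance. Matching area leaves this geometry uncorrected.

Place one long, narrow cylinder with the dendrites' active and passive properties between the unchanged soma and the chain. Define C as the detailed dendritic area divided by the new dendritic area, counting this cylinder. Multiply the original dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.

The decisive step is to sweep the cylinder's length at this model's axial resistivity, updating C throughout. A few hundred micrometers is a sensible start, but search in both directions, since excessive length also abolishes bursts. Keep a length that reproduces both regular spiking and bursting, with one calcium spike per burst and none during regular firing.

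Evidence for this repair is limited to a hand-tuned Purkinje model. She should therefore apply an identical perturbation to both versions and compare synaptic responses before simulating sensory input.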